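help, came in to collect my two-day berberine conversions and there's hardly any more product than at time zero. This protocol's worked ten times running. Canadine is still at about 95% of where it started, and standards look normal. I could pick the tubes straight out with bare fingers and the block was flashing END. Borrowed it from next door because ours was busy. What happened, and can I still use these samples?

The borrowed block almost certainly had a timer set, which ran out and switched off the heat. With 95% of the canadine left, your samples are very likely usable.

1. Check for new cloudiness or a pH shift, since two days at room temperature can allow growth. Replace any affected tubes.
2. Set the timer to continuous, or use your own block, and confirm the temperature with a thermometer in a tube of water.
3. Take a new time zero and run the full two days. Check tomorrow that the block is still hot and berberine is rising.

Note the delay in your records, and start fresh if these were for kinetics or a strict comparison with earlier runs.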